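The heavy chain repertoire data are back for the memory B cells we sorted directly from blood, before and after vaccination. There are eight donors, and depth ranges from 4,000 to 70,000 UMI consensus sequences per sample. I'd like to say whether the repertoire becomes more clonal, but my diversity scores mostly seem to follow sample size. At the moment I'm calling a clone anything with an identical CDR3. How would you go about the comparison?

I'd redefine the clones, subsample to equal depth and compare each donor with themselves. Deeper samples reveal more rare clones, and identical CDR3 matching splits hypermutated lineages, which can hide a vaccine response.

- Pool both time points within each donor and group productive sequences by V gene, J gene and junction length. Cluster with SCOPer or Change-O, choosing the threshold from SHazaM's distance-to-nearest plot, typically around 85 to 90% nucleotide identity.
- Subsample everything to your smallest sample's depth a few hundred times and average the scores. Count UMIs without collapsing identical sequences.
- Choose one main measure beforehand. I'd use inverse Simpson, which is relatively insensitive to depth, supported by the fraction held by the top 20 clones.
- Plot all eight pairs and use a Wilcoxon signed-rank test. Repeat at each pair's own lower depth to check that the direction holds.

Check your sorted cell counts too, because UMIs count transcripts and subsampling won't correct for very different cell inputs. Plasmablasts in the memory gate can also mimic expansion through their abundant immunoglobulin RNA, especially around day 7, so see whether the result survives counting each unique sequence once.

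If overall diversity barely moves, look for individual lineages that expand after vaccination, since responders may be only a small part of the memory pool.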